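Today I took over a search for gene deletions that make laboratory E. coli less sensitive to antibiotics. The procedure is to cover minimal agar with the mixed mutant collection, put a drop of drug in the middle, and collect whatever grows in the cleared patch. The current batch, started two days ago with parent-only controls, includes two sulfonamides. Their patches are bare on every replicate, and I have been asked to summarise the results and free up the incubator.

My first impulse was to write "no resistant mutants", but all I know is that none are visible yet. The lawn grew where drug was scarce. A sulfonamide-resistant cell in the patch may still be partly inhibited and need about a week, even though two days is generally enough for other classes. Replicates would all share that error, and checking growth without drug would not expose it.

So I will photograph the sulfonamide plates, enter them as inconclusive, and keep them from drying in the incubator until day seven. The parent-only plates stay too, to show late background from mutation or fading inhibition. I don't know the minimum wait, so I will count daily and see when the excess over controls flattens.

Then I will sequence up to about 48 colonies per plate and keep genes seen at least twice. Each gets retested at 1:500 with its parent, again for seven days, and I want it back in at least three of four zone colonies. A patch that stays bare means only that I detected nothing under these conditions.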